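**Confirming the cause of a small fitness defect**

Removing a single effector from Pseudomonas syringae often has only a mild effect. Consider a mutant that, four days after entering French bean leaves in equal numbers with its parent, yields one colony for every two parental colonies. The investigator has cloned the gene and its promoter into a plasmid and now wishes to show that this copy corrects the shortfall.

Sample well into the population plateau before declaring failure, because plasmid rescue can emerge long after the defect. Compete the mutant and complemented strains separately against the parent, harvesting around days 4, 7 and 14, with the last designated primary. Divide recovered test/parent ratios by inoculum ratios and compare their logarithms. Rescue means that the complemented strain significantly exceeds a mutant that is still impaired, and it may look complete only at the final harvest. These dates have limited support, so adjust them to your own parental growth curve.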